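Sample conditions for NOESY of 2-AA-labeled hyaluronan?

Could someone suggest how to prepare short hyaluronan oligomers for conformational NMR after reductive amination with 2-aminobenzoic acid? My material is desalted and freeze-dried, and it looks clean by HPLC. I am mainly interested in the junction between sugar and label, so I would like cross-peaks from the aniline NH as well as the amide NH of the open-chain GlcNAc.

Best answer: Most people would begin at pH 6, as for ordinary hyaluronan, then look up exchange rates and move to 7.5 or 8. You may get some restraints there, but you would probably be 1.5 to 2 units short of the best conditions. Protonation seems to keep the aniline NH exchanging into the alkaline range, and this amide withstands more hydroxide than the tables imply.

Make pH 9.4 your first bet. Support for it is limited to one tetrasaccharide, so confirm it on your material. Dissolve the sample in 95% H2O with 5% D2O, set the temperature you will use for the NOESY, and run quick proton spectra at pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10. Watch your two protons specifically, as the other amides may behave differently. The winning pH is the one at which the worse of the pair looks best. Try cooling if it remains marginal.

You should also assign protons and carbons at that pH and at 6. Nearly identical shifts suggest that base has left the conformation alone, while sizable changes mean your model may apply only at high pH. Repeat the screen if you switch labels, especially to the 3- or 4-amino isomer.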